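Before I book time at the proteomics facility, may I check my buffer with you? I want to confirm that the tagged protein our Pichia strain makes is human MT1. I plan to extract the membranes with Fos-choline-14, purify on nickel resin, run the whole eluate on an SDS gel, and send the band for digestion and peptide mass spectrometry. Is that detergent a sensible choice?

Your whole sample is going onto a denaturing gel, so its ability to bind ligand is irrelevant. Fos-choline-14 alone gives MT1 monomers that do not bind, which matters when the protein is meant for functional work. In that case you would include 0.1% CHAPS during extraction and purification, with cholesteryl hemisuccinate. Identification depends only on the peptides, and an inactive receptor supplies the same ones. Fos-choline-14 extracts MT1 efficiently, which is what you need for a good band. Use it alone as planned, cut out the band and send it off.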